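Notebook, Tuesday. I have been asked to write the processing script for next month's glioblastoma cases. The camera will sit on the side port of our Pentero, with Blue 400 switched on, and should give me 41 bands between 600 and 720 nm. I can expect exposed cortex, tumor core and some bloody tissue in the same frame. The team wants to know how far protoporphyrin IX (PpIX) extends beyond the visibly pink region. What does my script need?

First, I must leave the sign of the background slope open. My instinct is to force it downward, since autofluorescence falls across this range, but the Pentero's background can climb, possibly because white light gets past the excitation filters. Forcing it down would misfit those pixels and probably shrink the very fringe I am looking for.

So my design matrix A gets columns for PpIX, its photoproducts, a constant and (λ − 660)/60. I cannot use a nonnegative solver with only a falling ramp, as that would bring the restriction straight back.

Next I need a rule for where the fringe ends. One concentration for the whole frame won't work, because the detection limit at 10% blood is some thirty times that at 1%. Each pixel has to be judged against its own error. I will take its residual variance s², form s²(AᵀA)⁻¹, and derive the 99.99% confidence half-width h of the PpIX coefficient a.

Undetected PpIX may lie farther out, so I will label the map "detected PpIX" and paint only pixels with a > h, at opacity 1 − h/a.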